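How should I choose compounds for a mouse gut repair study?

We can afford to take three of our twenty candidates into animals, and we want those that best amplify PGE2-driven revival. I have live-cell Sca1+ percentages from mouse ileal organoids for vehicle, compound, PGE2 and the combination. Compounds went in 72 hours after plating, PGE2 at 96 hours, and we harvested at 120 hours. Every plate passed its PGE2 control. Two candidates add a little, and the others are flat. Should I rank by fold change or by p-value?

Either ranking could discard your best candidate, because you began dosing at 72 hours. Freshly plated organoids activate YAP, the driver of revival, for roughly that long before it declines. Compounds that maintain existing YAP activity can potentiate PGE2 from a Day 1 start yet be flat from a Day 3 start. PGE2 induces Sca1 either way, although more strongly early, so passing that control does not validate your negatives.

Retest before you change doses or choose anything.

1. Stain untreated cultures for nuclear YAP each day through Day 4 to check that your planned dosing comes before the decline.
2. Plate fragments on Day 0 and give candidates or vehicle on Day 1. This is the change that matters most. Include 500 µM melatonin as a reference enhancer.
3. Renew treatments on Day 2, with or without 500 nM PGE2. Use less PGE2 if the response saturates.
4. Harvest every group on Day 3 and measure Sca1+ cells as a percentage of live cells. Matching ages accounts for the background from passaging.
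5. Within each biological replicate, compute (combination − PGE2 alone) − (compound alone − vehicle). Shortlist candidates with reproducibly positive values and rank them by effect size.
6. Confirm them by Clu expression and measure cell death directly, since fewer buds may only mean reversible quiescence.
7. For hits and important negatives, compare Day 1 and Day 3 starts with equal exposures, measuring active YAP and its targets. Activity confined to the early start suggests that a compound sustains YAP.

Until then, record the flat compounds as showing no enhancement from Day 3 addition, with the early period untested.

The timing effect is established only for high-dose melatonin in mouse organoids, and its mechanism is inferred. Direct YAP activators or compounds acting elsewhere may work at either age, which step 7 will help you see.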